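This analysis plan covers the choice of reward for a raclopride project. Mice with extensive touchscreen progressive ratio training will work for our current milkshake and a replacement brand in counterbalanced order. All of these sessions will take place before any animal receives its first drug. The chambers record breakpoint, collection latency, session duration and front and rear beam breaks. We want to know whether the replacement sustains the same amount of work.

Breakpoint will be the primary outcome and will be interpreted in the ordinary way. Stable task performance can mislead when trained animals are tested under a dopamine antagonist, because spontaneous movement may decline while practised responses persist. These mice will be drug-naive throughout the comparison, so there is no blockade for their training to conceal. Breakpoint also directly measures the work we are asking about.

Before testing, we will specify the largest difference in breakpoint that would be acceptable, using normal day-to-day variation as a guide. We will average each mouse's sessions for each brand and subtract its current-brand value from its replacement value. We will then calculate the mean difference and its 90% confidence interval, which corresponds to two one-sided equivalence tests at the 5% level.

The replacement will be accepted if that interval lies wholly within the margin. An interval that straddles a boundary will be reported as inconclusive. Collection latency will be summarised as a secondary outcome, and the decision will not require a separate analysis of beam activity.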